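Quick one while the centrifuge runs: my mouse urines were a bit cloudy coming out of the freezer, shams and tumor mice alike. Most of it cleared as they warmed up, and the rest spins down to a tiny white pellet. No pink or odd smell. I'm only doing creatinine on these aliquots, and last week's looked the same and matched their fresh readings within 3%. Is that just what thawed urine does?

Yes, that's normal. Salts, mostly phosphates, come out of solution when urine freezes, and most redissolve on warming. Creatinine stays dissolved, as last week's 3% agreement bears out. Take the clear supernatant and carry on with your usual dilution.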